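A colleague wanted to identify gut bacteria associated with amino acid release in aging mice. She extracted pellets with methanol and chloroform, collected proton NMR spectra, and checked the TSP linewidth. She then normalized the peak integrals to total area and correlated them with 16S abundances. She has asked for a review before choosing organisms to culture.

The correlations are premature. Such extracts may contain variable broad signal at 1–5 ppm, raising many integrals together. Narrow TSP does not exclude it, and normalization cannot cancel an additive error.

She should overlay the unnormalized spectra and, if their floors differ, rerun the samples as 3 kDa ultrafiltrates of fecal water. Failing that, she should subtract a moving minimum, initially spanning ±175 Hz, and rezero on empty spectrum. Matched ultrafiltrates from each age should determine one common span. She can then exclude water, reintegrate and repeat the correlations.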